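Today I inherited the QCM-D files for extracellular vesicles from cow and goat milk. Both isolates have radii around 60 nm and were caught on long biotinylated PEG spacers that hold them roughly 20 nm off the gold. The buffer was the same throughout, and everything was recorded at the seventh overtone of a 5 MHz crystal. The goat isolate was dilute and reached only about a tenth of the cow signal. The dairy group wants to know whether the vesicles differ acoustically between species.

A quick division of ΔD by |Δf| would make the goat vesicles seem about 40% more dissipative even if the two kinds were identical. For particles on spacers, that ratio varies roughly as |Δf|^−0.15, because hydrodynamic coupling persists at very low coverage. A straight line extended to zero would only give me an intercept set by my fitting window.

What I need is the coefficient a in ΔD = a|Δf|^0.85. I will reset both baselines immediately before capture, discard points near the noise, and bin the rest up to the plateau. The weak goat trace needs the most care, since a small offset will bend its log-log plot.

If both plots are straight with slopes close to 0.85, I will average ln ΔD − 0.85 ln |Δf| for each species and exponentiate. I will repeat this using only their overlapping frequency range, where a should stay the same. Unequal slopes would send me to reading ΔD at matched |Δf|.

My summary will give a, the exponent, units and range, and describe it as an empirical index.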